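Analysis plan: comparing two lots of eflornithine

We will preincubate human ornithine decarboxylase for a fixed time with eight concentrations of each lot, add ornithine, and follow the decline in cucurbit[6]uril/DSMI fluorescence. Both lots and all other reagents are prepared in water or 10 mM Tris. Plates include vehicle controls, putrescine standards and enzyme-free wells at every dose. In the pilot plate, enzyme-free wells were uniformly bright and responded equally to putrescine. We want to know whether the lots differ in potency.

The standard analysis divides each rate by the vehicle control's rate, and its weakness is that division cannot recover a response the vehicle has already erased. With this reporter, that happens when compounds arrive in DMSO, which competes with the dye for cucurbit[6]uril and removes about half the fluorescence near 0.056%. Our preparations are entirely aqueous, so that competitor is absent. The pilot wells also show that the drug itself leaves the reporter working. We will therefore analyse the continuous traces as usual.

1. Convert fluorescence to putrescine concentration using the standards on the same plate.
2. Fit the early linear portion of each trace and subtract any enzyme-free drift.
3. Calculate percent activity as 100 × (rate with drug / rate with vehicle).
4. Fit a dose-response curve for each lot in each independent run.
5. Report the ratio of IC50 values with its confidence interval.

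Because eflornithine inactivates the enzyme over time, we will state the preincubation period alongside the results. Bright, steady traces at high doses will be read as inhibition.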